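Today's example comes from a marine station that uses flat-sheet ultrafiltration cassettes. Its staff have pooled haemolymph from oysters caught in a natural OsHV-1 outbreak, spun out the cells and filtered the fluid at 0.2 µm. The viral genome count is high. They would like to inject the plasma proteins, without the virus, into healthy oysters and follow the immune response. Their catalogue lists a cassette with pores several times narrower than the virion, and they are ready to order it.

That catalogue figure is nominal. Whether a membrane is a sheet or a fibre, its pores vary, and some infectious particles may get across. With this virus, a rating of 750 kDa can leave about one genome in twenty in the permeate. Now, a twentieth of several million is still hundreds of thousands. Inject that into a susceptible oyster and you may see much the same mortality as if you had never filtered. So you choose the cassette by testing whether its permeate infects.

Take 500 kDa as your first candidate. Going much tighter will probably sacrifice more protein.

To calibrate, run a small sample, about 10 ml if your rig's hold-up volume allows, through descending cutoffs such as 750, 500 and 300 kDa. Concentrate tenfold at each stage, save some permeate and send the rest onward. Bring the fractions back to their starting volume with virus-free seawater so that you can compare them.

Next, run qPCR on everything. Log reduction is log10 of the ratio of feed concentration to permeate concentration, so 95% removal is a mere 1.3 logs. Multiply concentration by injection volume to see what each animal would actually receive.

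Could the signal be loose DNA? Collect particles on 0.02 µm filters, stain with SYBR Gold and count by epifluorescence. Counts of the same order as genome copies argue against that explanation, although phages stain too.

Then comes the deciding step. Give susceptible oysters each fraction, the feed or seawater, and compare survival. Until you have that answer, regard any qPCR-positive permeate as infectious. If it does infect, filter again or go tighter.

The 500 kDa recommendation rests on little evidence, drawn from hollow fibres and already depleted feed. Check your chosen cassette directly with full-strength plasma, and remember that surviving oysters do not prove that every virion is gone.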